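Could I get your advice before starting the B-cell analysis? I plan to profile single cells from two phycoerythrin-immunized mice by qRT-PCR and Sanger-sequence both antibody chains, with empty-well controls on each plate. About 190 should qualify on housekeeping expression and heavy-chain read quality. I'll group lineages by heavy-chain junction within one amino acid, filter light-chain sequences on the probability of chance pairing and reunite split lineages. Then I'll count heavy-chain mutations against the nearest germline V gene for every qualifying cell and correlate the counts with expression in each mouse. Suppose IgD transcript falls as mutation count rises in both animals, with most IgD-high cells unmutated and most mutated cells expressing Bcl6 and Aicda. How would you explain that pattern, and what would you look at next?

If this pattern proved misleading despite clean empty wells, I would first look at the sequence processing, which blanks cannot test. Your light-chain filter and lineage merging could misassign relatives and distort trees. However, you count heavy-chain mutations against germline for every qualifying cell, so those steps change neither the counts, the expression values nor the cells included. They cannot create this correlation.

A wrong germline assignment or poor base calls could also add false mutations. To produce your result, those errors would have to concentrate in IgD-low cells expressing Bcl6 and Aicda in both mice. That is unlikely with quality-filtered reads, and the unmutated IgD-high cells suggest little background error.

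The likeliest explanation is ordinary germinal center differentiation. Naive cells are IgD-high and unmutated, while activated cells downregulate IgD, often switch class, and accumulate AID-driven mutations in the Bcl6-positive state. IgD loss and mutation are thus parallel consequences of activation. Next, I would check IgM and IgG transcripts to distinguish switching from downregulation, and repeat the correlation within germinal center cells, where it will probably weaken. Then examine lineage trees and complementarity-determining region replacements for selection, and check mutated cells lacking Bcl6 and Aicda for memory or plasmablast markers.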